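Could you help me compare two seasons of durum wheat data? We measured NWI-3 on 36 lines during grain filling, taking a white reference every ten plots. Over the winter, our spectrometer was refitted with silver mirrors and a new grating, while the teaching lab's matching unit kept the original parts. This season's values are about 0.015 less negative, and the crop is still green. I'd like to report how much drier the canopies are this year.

The refit could contribute to that shift, because white referencing may leave an optical offset at 970 nm. Its size is poorly documented.

Borrow the teaching unit now and scan identical plots simultaneously with both configurations, from wettest to driest. Add the average original-minus-refitted difference to this season's values, or use Deming regression if differences trend with the index. Validate on separate plots and propagate the calibration error.

The borrowed unit only approximates your old one. Unless you can establish that they agreed, report that season and instrument remain partly confounded.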